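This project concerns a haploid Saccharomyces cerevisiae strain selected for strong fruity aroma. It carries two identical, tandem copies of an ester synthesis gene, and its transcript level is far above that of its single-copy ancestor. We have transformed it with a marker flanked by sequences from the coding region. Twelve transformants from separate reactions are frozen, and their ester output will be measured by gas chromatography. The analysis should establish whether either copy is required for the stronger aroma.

The usual analysis would pool the transformants and read unchanged ester output as redundancy. This assumes that both knockouts are present, yet identical copies can yield mutants at very different rates. The copy responsible could be intact in all twelve.

We will therefore assign every insertion before examining ester data. A primer downstream of the insertion site will be paired with one upstream of the duplication for copy one, and with one spanning the repeat junction for copy two. Clones that have lost the duplication will be excluded.

If both classes appear, we will compare each with the untransformed strain. If one is absent among n independent clones, we will report it as untested, with a 95% upper bound on its recovery share of 1 − 0.05^(1/n), or 22% for twelve.

We will then try a homology arm specific to that position, mapping again because success is uncertain. We will also compare promoterless, native-promoter and junction-plus-promoter reporters, checking growth. A stronger junction signal would implicate copy two, but only its disruption can establish necessity.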